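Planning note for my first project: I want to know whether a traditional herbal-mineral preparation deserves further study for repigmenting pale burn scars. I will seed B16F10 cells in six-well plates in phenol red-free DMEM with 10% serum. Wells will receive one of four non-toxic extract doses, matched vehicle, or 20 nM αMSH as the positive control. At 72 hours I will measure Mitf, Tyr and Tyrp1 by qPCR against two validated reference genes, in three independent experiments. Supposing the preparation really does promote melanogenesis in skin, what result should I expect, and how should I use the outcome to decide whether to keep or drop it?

The assay measures the abundance of three transcripts, at one moment, in mouse melanoma cells grown alone. A preparation that stimulates the same pathway as αMSH might raise Tyr and Tyrp1 in a dose-dependent way. Mitf could nevertheless look unchanged, because its response to cAMP typically peaks within hours and may have subsided by 72 hours.

Toxicity, solvent effects and unstable normalization are reasonably covered by the non-toxic doses, matched vehicle and validated reference genes. Three independent experiments should reveal a large, consistent change. The harder issue is whether an effective preparation could leave all three transcripts flat.

It could, because pigment output also depends on tyrosinase stability, trafficking, copper loading and melanosomal pH, none of which requires more mRNA. These routes are especially plausible for a preparation containing minerals. A successful αMSH control would show that the cells can respond transcriptionally, without showing that the assay detects these other mechanisms. Measuring melanin itself would capture them, and the phenol red-free medium already suits that measurement.

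Even melanin leaves a gap. In skin, a preparation might act through keratinocyte signals, pigment transfer or melanocyte migration into the scar, and this monoculture tests none of those. A true effect in skin is therefore compatible with either increased or unchanged transcripts, and using qPCR as the deciding test carries a real risk of dropping a useful preparation.

The plan should make melanin in cells and medium, normalized to cell number, the main 72-hour readout, with cell-free extract wells to correct for the preparation's own colour or chemical darkening. A reproducible, dose-related increase justifies keeping it, whatever the qPCR shows. If pigment stays flat while αMSH works, the result argues only against direct stimulation of these cells, and a decision to drop it should await a test in human melanocyte-keratinocyte co-culture or pigmented skin.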